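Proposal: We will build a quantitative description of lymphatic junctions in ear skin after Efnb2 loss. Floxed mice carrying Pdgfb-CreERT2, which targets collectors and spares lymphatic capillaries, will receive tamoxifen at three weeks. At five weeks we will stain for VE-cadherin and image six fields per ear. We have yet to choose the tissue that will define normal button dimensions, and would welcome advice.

Review: Your choice has to allow for the fact that the untargeted compartment empties through the targeted one. When an outlet fails, whatever feeds it can deteriorate too, so injury may extend well beyond a deletion.

The convenient reference here would be the mutants' own capillaries. Yet these discharge into the collectors you are disrupting. Using them would build abnormal junctions into your definition of normal and make the phenotype look confined to collectors.

With this driver and schedule, capillary buttons become disorganized within two weeks, without any added challenge. Impaired flow is probably responsible, although it has not been measured. Spared capillaries therefore cannot serve as your baseline, and similar defects after pan-lymphatic deletion would not prove a local need for Efnb2.

Please set normal ranges for button length, spacing and orientation from capillaries of tamoxifen-treated, Cre-negative littermates. Confirm the recombination pattern with a reporter. Match segments by blind ends, valves and network position, since mutant collectors can acquire the capillary marker LYVE1. Then score mutant capillaries as an experimental outcome, summarized per mouse.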